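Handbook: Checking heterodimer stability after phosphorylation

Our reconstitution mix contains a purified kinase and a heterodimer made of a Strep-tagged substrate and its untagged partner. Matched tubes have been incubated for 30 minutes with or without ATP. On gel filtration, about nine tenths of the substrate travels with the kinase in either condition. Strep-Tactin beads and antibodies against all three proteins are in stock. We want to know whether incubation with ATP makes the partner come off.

1. Check how much substrate carries kinase. When very little does, changes confined to that pool vanish in a subunit pulldown, and the kinase should be the bait. Here nine tenths is bound, so the ordinary substrate pulldown will work.
2. Capture the tagged substrate from both tubes and wash identically, so that losses are comparable. Include a substrate-free control to reveal sticking.
3. Blot both subunits and divide partner by substrate to correct for recovery. If half the kinase-bound dimers separate, this ratio should fall by a readily visible 45%.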